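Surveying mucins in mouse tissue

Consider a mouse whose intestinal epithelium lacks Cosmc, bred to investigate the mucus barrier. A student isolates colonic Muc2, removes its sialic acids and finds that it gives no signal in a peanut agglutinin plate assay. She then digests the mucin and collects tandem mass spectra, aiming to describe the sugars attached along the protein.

Her search should include core 1. Cosmc encodes a chaperone, and the synthase it assists may retain slight activity, visible by mass spectrometry even when lectin binding is negative. Alongside Tn (HexNAc, +203.0794 Da) and the other glycans expected in colon, she should allow Hex1HexNAc1 (+365.1322 Da) on serine and threonine, including mixed peptides. Otherwise those forms go unreported. The evidence comes from cultured cells and is mixed, so she must check candidates with electron-transfer fragments, since galactosylated core 3 weighs the same as core 1 plus Tn. Experiments requiring no core 1 call for a verified C1galt1 knockout.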